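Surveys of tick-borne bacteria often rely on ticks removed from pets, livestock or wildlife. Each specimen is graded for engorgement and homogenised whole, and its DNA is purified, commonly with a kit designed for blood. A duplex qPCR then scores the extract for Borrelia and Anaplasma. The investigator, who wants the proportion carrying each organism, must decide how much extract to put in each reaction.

A generous 5–10 µl appears to favour detection, but it can lower apparent prevalence. Ticks that have attached to a host can yield inhibitory extracts even when flat, for reasons that remain unknown. Typically an affected reaction fails outright while the others give normal Cq values, and one target may fail while its partner amplifies. Neither a few good extracts nor a positive second channel can therefore validate a negative.

The starting recipe is 2 µl of undiluted extract per 25 µl reaction, in duplicate. Because findings differ among laboratories, it must be confirmed locally.

1. Select 40–50 test-negative extracts representing every host species and feeding stage. Unfed ticks are no substitute.
2. Spike both targets into the master mix, and run each extract at 2, 5 and 10 µl alongside a spike-only control.
3. Count complete failures for each target, and inspect Cq values too.
4. Accept only a volume without failures, going lower if required. Zero failures in n extracts puts the upper 95% limit near 3/n.
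5. Repeat at that volume all negatives obtained with more template before calculating prevalence.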